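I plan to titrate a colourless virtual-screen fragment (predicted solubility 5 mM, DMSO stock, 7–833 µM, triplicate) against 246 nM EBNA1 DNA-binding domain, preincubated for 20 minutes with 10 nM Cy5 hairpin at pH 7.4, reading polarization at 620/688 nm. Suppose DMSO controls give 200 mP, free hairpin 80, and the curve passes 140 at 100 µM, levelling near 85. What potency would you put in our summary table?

I'd put IC50 ≈ 100 µM, with "fluorescence polarization, 246 nM EBNA1 DNA-binding domain, 10 nM hairpin" beside it.

Your window runs from 200 mP down to 80, so half of the signal is gone at 140, which you reach at 100 µM. Using the observed floor of 85 moves the midpoint to about 142, too little to affect the rounded figure. The plateau corresponds to roughly 95% displacement, and your concentrations bracket the midpoint by about tenfold on each side, so the fit should be well anchored.

With a fragment at hundreds of micromolar, I do ask myself whether the polarization could be falling for optical reasons. For that, the compound would have to emit in the Cy5 channel or strongly disturb the dye. But a colourless fragment absorbs essentially nothing at 620 or 688 nm, so autofluorescence and inner filtering are poor candidates. Could it be precipitating? The solubility is only a prediction, but it is six times your top concentration and fifty times the midpoint. Besides, light scattered by particles is highly polarized and would tend to push the reading up. Your curve goes down and settles just above the free hairpin value, which is where released DNA should sit, whereas a fluorescent contaminant would have no reason to stop there. I'm comfortable reading this as displacement.

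I'd keep the column headed IC50, since the midpoint depends on how much protein is present and how tightly it holds the hairpin, and converting it to a Ki would need that affinity and a binding model. Take the confidence interval from the triplicate fit and enter it as about 100 µM, which is a weak but perfectly respectable potency for a fragment.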